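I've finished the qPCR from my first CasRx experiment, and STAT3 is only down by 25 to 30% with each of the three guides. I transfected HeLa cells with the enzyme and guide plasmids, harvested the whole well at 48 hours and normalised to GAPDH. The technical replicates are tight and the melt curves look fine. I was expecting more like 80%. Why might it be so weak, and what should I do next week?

My best bet is transfection efficiency. Untransfected cells still contribute STAT3 RNA, so 80% knockdown in 35% of the cells reads as 28% overall. Three guides giving the same result also suggests a shared limit.

Next week I'd do the following:

1. Measure delivery by flow or microscopy, using the CasRx plasmid's fluorescent marker or a little co-transfected GFP. If only 30 to 40% are positive, that probably explains it.
2. Improve the transfection. Start with cells at 70 to 80% confluence and 500 ng total DNA per well of a 24-well plate, with equal masses of the two plasmids, and try three lipid doses.
3. Sort the positive cells at 48 to 72 hours, treating the non-targeting control identically. If you have a resistance marker, two days of puromycin at 1 to 2 µg/ml is an alternative.
4. Include a validated guide against another gene, and run the set in HEK293T cells as an easy benchmark.

If enriched cells give 70 to 80%, your guides are fine. If only the validated guide works, design four or five more with a Cas13d tool such as TIGER. If that fails too, check CasRx expression, its nuclear localisation signals and that the backbone carries the matching direct repeat.

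Should delivery stay poor, move to lentiviral CasRx, or use siRNA if you simply need STAT3 down.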